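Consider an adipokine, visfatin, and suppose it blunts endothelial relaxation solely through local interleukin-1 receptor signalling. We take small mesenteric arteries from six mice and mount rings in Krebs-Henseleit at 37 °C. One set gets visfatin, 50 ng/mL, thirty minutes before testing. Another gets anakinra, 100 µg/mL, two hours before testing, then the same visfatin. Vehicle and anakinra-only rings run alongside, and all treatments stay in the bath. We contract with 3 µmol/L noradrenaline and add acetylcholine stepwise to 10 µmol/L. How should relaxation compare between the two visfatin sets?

If I imagine both visfatin sets relaxing equally poorly while the controls look fine, I first suspect that anakinra never blocked the receptor. Anakinra-only rings would look normal whether it worked or not. But human interleukin-1 receptor antagonist blocks the mouse receptor well, and 100 µg/mL is roughly 6 µmol/L, thousands of times the concentration needed for substantial occupancy. Two hours is ample to penetrate such a thin vessel, and it stays in the bath. Well over 99% would have to be lost to adsorption or denaturation before locally released interleukin-1 could compete, which I find unlikely.

Could unequal precontraction fake a rescue instead? Weaker tone can make relaxation look better, but anakinra has little reason to alter the noradrenaline response appreciably, and the recorded tensions and anakinra-only rings would reveal it.

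Given that visfatin acts solely through this receptor, I expect the anakinra plus visfatin rings to relax more than those given visfatin alone. Their acetylcholine curve should lie close to the vehicle and anakinra-only curves, while visfatin alone gives a reduced maximum, a rightward shift or both.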